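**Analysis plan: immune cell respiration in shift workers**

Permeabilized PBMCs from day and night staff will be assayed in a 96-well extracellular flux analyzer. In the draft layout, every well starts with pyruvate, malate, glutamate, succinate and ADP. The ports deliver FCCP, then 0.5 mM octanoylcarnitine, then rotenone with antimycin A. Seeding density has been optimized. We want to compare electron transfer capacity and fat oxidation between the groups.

Remove octanoylcarnitine from every well used to measure electron transfer capacity. Injected into uncoupled PBMCs on these substrates, it can reduce oxygen consumption, so the draft's most fully fueled reading could fall short of the maximum. The injection would not measure fat oxidation either, because other fuels already drive respiration.

Each donor's cells will instead fill three sets of wells.

1. Capacity wells receive the four starting substrates, ADP and an FCCP dose chosen by titration. The endpoint is the uncoupled rate minus the antimycin-resistant rate.
2. Fat oxidation wells remain coupled. They start with ADP and 0.1 mM malate, then receive octanoylcarnitine followed by cytochrome c. The endpoint is the rate after cytochrome c minus the malate baseline.
3. Pilot wells receive either octanoylcarnitine or vehicle after FCCP, on the full substrate mixture. Fractional loss is 1 − (rate after/rate before), using antimycin-corrected cycles adjacent to the injection.

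The pilot is included because the inhibition is known only from illustrative traces and its size is unsettled. Group comparisons will use donor means from the first two sets.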